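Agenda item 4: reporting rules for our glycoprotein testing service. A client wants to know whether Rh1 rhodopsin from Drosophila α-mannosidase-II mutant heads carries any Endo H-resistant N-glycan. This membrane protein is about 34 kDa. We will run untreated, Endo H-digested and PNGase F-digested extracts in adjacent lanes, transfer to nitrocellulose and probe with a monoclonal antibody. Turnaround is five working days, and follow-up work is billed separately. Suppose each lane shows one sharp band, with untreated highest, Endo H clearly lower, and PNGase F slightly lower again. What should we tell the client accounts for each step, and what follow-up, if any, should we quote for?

The two digests differ in more than which glycans they accept, because they also leave different products. Endo H cuts between the core GlcNAcs, leaving about 200 Da on the protein, or 350 Da if that residue is fucosylated. PNGase F removes the whole chain and converts asparagine to aspartate. On a large protein the difference would usually be invisible, but at 34 kDa, with sharp bands in adjacent lanes, it can show. A gap between these lanes therefore does not establish resistance.

Consider what real resistance would require. Rh1 has two potential sites, but only Asn20 is normally understood to be occupied. With one chain per molecule, a resistant subpopulation would remain near the untreated position and split the Endo H lane into two bands. Here the entire band moves. To explain the last step by resistance, nearly every molecule would need one sensitive chain plus a second, small, resistant one. Mobility alone cannot exclude that, but it demands extra occupancy to explain a gap already accounted for.

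The genotype agrees. Without α-mannosidase II, processing should stall at five-mannose hybrid or oligomannose structures, which remain Endo H-sensitive. Partial digestion is also a poor explanation, since it should leave a doublet or residual starting material.

Both enzymes could share a blind spot, since insect glycans with core α1,3-fucose resist PNGase F and can also escape Endo H. However, a molecule whose only chain resisted both would stay at the untreated position in both digests, and none detectably does.

Report no detectable Endo H-resistant N-glycan on Rh1. Attribute the large step to removal of an Endo H-sensitive chain, and the small step to removal of the residual core GlcNAc, with the accompanying asparagine-to-aspartate change. I am reasonably confident, although that assignment is inferred from enzyme chemistry and single-site occupancy. Quote no follow-up.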